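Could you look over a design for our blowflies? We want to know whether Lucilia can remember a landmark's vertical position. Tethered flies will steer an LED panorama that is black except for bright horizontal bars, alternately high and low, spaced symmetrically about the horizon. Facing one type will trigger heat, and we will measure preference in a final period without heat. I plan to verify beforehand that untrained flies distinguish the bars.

Add a version with the whole pattern shifted upward. In Drosophila on black, memory for this task is best when the bars' average elevation is around +10°, and a layout centered on the horizon can make good learners look poor. Your discrimination check would miss that, since spontaneous discrimination does not obviously track elevation. Position on the eye contributes, and if it acts by drawing attention to particular regions, blowflies might favor different ones. Test the angle with your species and LEDs.

1. Orient the clamp as it will be during flight, and bring each head to 0° pitch using a graduated eyepiece. Otherwise, the same LEDs will stimulate different parts of different flies' eyes.
2. Program average elevations of 0° and +10°, keeping bar size and separation identical.
3. Alternate flies between the two, and judge them on preference after the heat ends.
4. If memory is absent in both, assign separate groups to every 10° from −20° to +30°.

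Take the best elevation into a fresh batch, and start the landmark study there once those flies also remember.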